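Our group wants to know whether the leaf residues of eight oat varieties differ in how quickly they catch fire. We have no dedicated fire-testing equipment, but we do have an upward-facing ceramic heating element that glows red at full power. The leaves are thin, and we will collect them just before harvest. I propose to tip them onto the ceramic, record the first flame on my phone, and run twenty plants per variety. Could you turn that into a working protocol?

The most useful change is to hold the leaves clear of the ceramic. Thin leaves can ignite on contact with a 500 W epiradiator, and your glowing element poses the same risk. If they flame while you are still tipping them out, all eight varieties will score about zero. Twenty plants apiece or slow-motion video is unlikely to rescue that comparison.

The settings below are for an epiradiator and have limited support, so step 4 must decide your final height.

1. Clamp 2-mm wire mesh about 1 cm above the element.
2. Let the temperature settle and measure it at the empty mesh with a thermocouple. Start at 370–400 °C, with a steady upward airflow of 0.1 m/s.
3. Prepare 0.2 g portions of 2-cm pieces. Less may fail to light, while more makes pile height matter.
4. Try the driest, thinnest leaves and the wettest, thickest ones. The former must take clearly longer to ignite than you take to load them, and the latter must still flame. Widen the gap if ignition is immediate, and narrow it if you get only smouldering. Aim for delays of a few seconds, then lock the clamp.
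5. Choose the number of plants from the variation in these preliminary runs.
6. Film the varieties in random order. Divide the frames from loading to first flame by the frame rate, for which 25 per second should suffice.
7. Test each plant as collected, after no more than 48 hours sealed, and also after drying at 70 °C for at least 48 hours. Calculate moisture as (fresh mass − dry mass)/dry mass, since a later-ripening variety may simply be wetter.
8. Plot the delays and confirm that they do not bunch near your timing limit.

Report the height, temperature and ignition source with your results, because the times apply only to those conditions.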